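When a reconstituted E. coli translation system must depend on newly made nucleoside diphosphate kinase (NDK), it is unsafe to assume that leaving out purified NDK removes the activity. Repurifying every component can also fall short, because trigger factor preparations can carry high NDK-like activity that stringent repurification does not reduce.

Omit trigger factor. This folding chaperone is not needed for peptide synthesis, and without it the system makes enough active Qβ replicase to sustain long-term RNA replication in droplets.

Lower the remaining background by passing the other proteins through two successive affinity columns in stringent buffer and washing the ribosomes. For the wash, prepare a base of 20 mM HEPES-KOH pH 7.6, 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Dilute ribosomes 20-fold in base plus 0.33 M KCl, 1% Triton X-100 and 1 mM DTT. Pellet at 150,000 g for 2 h at 4°C, rinse and dissolve in base plus 30 mM KCl, and repeat. Then dilute tenfold in low-salt buffer and concentrate on a 30 kDa filter, three times. Allow for some residual activity. Expect lower translation yield too, though that rests on bench experience rather than a comparison.

The likely source is host NDK carried through purification, since traces of an enzyme can turn over substantial substrate. Why the activity persists in trigger factor is unknown. It could instead be adenylate kinase, which makes ATP from ADP alone and so mimics NDK in an ATP assay. Omission removes the contaminant that trigger factor brings in either case, but in the second it might not lower CTP formation from CDP.

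To check a different preparation or trace lingering background, incubate each component at twice its working concentration with 2.5 mM ADP, with and without 1.25 mM CTP, in 100 mM HEPES-KOH pH 7.6, 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate for 2 h at 37°C. Compare CTP-dependent ATP formation with a blank and 1.6 and 16 nM NDK standards, and run your full reaction with and without NDK mRNA.

The persistent activity is known from one laboratory's trigger factor under one repurification protocol. Treat other batches, including commercial ones, as possible carriers. Products that need trigger factor to fold are untested in the cleaned system, and ordinary protein expression works without the extra cleanup.

For reactions that must depend on newly made NDK, leave out trigger factor by default, repurify the remaining proteins and wash the ribosomes.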